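In at least one disordered protein, followed by magic-angle spinning NMR, droplets aged for weeks give stronger, sharper INEPT signals than fresh ones, even though cross-polarization (CP) shows that solid has accumulated. INEPT, which detects mobile protein, can keep rising after CP levels off within measurement error. Results differ between labs, so check this in your own sample. The usual expectation is that INEPT falls as CP rises. Building that into a fit, or reading strong INEPT as a lack of solid, can misrepresent how far aging has gone.

The signals need not mirror each other early on, either. In a spinning rotor, CP can reach half its two-day intensity within about four hours of packing, and INEPT can lose only about a tenth while CP then doubles. These uncalibrated changes do not give amounts of protein.

The early solid and late rise occur in a FUS fragment spanning the low-complexity domain and first arginine-glycine-rich region, both as droplets in agarose and as an agarose-free bulk phase. In bulk, the rise is smaller and the early dip is nearly absent. With other constructs, other proteins or RNA-containing droplets, allow for a rise without assuming one.

Faster tumbling of the remaining liquid protein is a possible but unproven explanation. Slow proteolysis could give the same spectra by releasing small mobile fragments. The supernatant of a parallel sample can remain undegraded for a month, but that does not exclude cleavage inside the rotor.

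By default, give each signal its own curve. A workable schedule is to record both repeatedly from just after packing to 48 hours, then at 37 and 73 days, measuring at 278 K with 17 kHz spinning and storing the sample at room temperature between sessions. Do not force CP to start at zero or extrapolate the early slopes. Allow about 10% uncertainty in CP between sessions, and estimate your own for INEPT.

To check your sample, compare fresh, two-day and five-week spectra using identical settings and an intensity reference, weighing the rotor to catch water loss. Use integrals, since narrowing alone makes peaks taller. If INEPT does not rise beyond session error, fit the trend you see. If it rises, finish the series and run the rotor contents on a peptide-resolving gel beside a frozen starting aliquot.

If new fragments appear, treat the rise as possible degradation and repeat with protease inhibitors and sterile handling. If the protein is intact and the rotor has kept its weight, report the rise as a feature of aging in your sample without assigning a cause.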